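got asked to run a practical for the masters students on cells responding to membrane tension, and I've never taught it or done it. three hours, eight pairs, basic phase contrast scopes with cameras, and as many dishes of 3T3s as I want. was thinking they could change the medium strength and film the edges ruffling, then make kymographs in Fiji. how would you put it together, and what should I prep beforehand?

Your plan should work well. I would have each pair film one cell through normal, hypotonic and recovery conditions. A strong enough dilution raises membrane tension, so ruffling and protrusion should slow or stall within a minute or two, then resume when normal medium returns.

The day before, seed 35 mm dishes at about 20 to 30% confluence, with four per pair plus spares. Fibronectin at 10 µg/ml helps produce broad lamellipodia, and replating an hour or two before class is a good fallback if the edges are quiet. Prepare medium with 20 mM HEPES, some of the same diluted with water at the strength you choose in the trial run below, and some with 150 mM added sucrose for a hypertonic comparison. Keep everything at 37°C. Temperature is your main risk, because ruffling slows as dishes cool, so borrow stage warmers or hand out dishes one at a time.

Allow 20 minutes for the introduction and predictions, 25 for practice, 60 for filming, 50 for analysis and 25 for pooling results. Use 40x if available, with a frame every three seconds and five minutes per condition. Have students tape the dish down, exchange medium gently and refocus. They should start with a normal-to-normal exchange to control for handling.

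In Fiji, they draw a line perpendicular to the edge and use Multi Kymograph or Reslice. Distance runs across and time runs down, so they can calculate protrusion speed and count ruffles per minute, using three lines per cell. Ask them what else dilution changes, such as ions, serum and crowding, since they are inferring tension rather than measuring it.

Run the whole thing once on the teaching microscopes a week ahead. Check that the cameras do time lapse, photograph a stage micrometer, and try one part medium to one, two and three parts water (about 150, 100 and 75 mOsm). Some cells can buffer half-strength medium with little rise in tension and keep protruding. Evidence on this is mixed and 3T3s may well respond at 1:1, so pick the mildest dilution that reliably and reversibly stalls your cells' edges, using less water if they bleb. Save your best movies so that any pair whose cells misbehave still has something to analyse.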